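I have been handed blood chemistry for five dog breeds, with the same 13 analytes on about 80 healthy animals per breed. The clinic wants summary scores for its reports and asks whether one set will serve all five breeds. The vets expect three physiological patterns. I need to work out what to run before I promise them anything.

One set of scores needs shared loadings. I could compare breedwise PCAs, but each chases its own noise, so even identical patterns often miss .95 congruence after optimal rotation. A .89 would settle little.

I'll standardize within breeds and fit them jointly, forcing zero, one, two, then all three components to have identical loadings while the rest vary. Components I can constrain with hardly any loss of explained variance become candidates for universal scores. This is unproven with so few groups, so I'll also try simulated breeds with known sharing.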